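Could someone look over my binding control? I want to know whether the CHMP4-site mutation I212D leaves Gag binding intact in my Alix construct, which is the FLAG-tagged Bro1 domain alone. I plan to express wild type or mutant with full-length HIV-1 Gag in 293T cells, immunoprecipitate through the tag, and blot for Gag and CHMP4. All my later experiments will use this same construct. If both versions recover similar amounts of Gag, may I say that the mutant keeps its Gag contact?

A rushed comparison could mistake unequal expression or sticky beads for a binding result. Control for those, and your plan is sound.

A full-length partner can mislead when the bait holds it at two sites, because one contact may maintain the pull-down after the other is gone. That is the concern with the longer Bro1-V fragment, which binds Gag's NC region through Bro1 and its p6 region through the V domain. In that fragment, I212D loses p6-deleted Gag, although the blots are only qualitative, while full-length binding seems to persist on anecdotal grounds.

Your construct has no V domain. It binds Gag through NC, with no p6 contact to cover for a defect, so full-length Gag already tests the contact you care about. Deletion constructs are unnecessary for your question. I212D spares Gag binding in isolated Bro1, so you should expect a band.

Run the ordinary experiment.

1. Transfect equal amounts of Gag plasmid with wild-type Bro1, mutant Bro1 or empty vector, keeping total DNA constant.
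2. Lyse the samples together and save some of each as input. Confirm that Gag levels match and that the two Bro1 proteins are expressed comparably.
3. Capture on equal amounts of anti-FLAG beads, and wash all samples identically.
4. Blot the eluates for FLAG, Gag and CHMP4, avoiding saturated exposures. Wild type should recover both partners, and the empty-vector sample should contain little or none of either.
5. Compare the Gag recovered relative to captured bait, and confirm that the mutant has lost CHMP4. Repeat with independent transfections.

Keep the statement specific to your construct, since it does not carry over to longer Alix fragments. If the mutant recovers Gag as wild type does, conclude that Bro1 I212D keeps its Gag contact and go on to your later experiments.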